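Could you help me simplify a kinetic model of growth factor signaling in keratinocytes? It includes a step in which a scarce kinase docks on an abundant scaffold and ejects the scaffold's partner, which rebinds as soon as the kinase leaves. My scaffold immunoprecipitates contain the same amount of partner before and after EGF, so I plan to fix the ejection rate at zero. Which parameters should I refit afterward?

Keep that rate free for now, because your blots would look the same with or without ejection. The overall loss equals the fraction of scaffold occupied by kinase times the fraction of those losing partner, and your first factor is tiny.

Repeat the experiment with an antibody against total kinase on the beads, using ample lysate and an IgG control. Quantify partner/scaffold and scaffold/kinase in each eluate. If EGF reduces partner/scaffold while scaffold/kinase stays constant, retain the step, although preferential docking on bare scaffold remains possible. Refit once you have those ratios.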